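Collagen in the wall of the eye alters the polarization of light. Because a conventional optical scanner registers only one polarization, sound tissue can show up as a gap, and every further slice repeats the illusion. Only a measurement free of that dependence, such as polarization-independent imaging, can expose it. Repeated agreement cannot exclude a flaw common to all the observations.

**Exercise**

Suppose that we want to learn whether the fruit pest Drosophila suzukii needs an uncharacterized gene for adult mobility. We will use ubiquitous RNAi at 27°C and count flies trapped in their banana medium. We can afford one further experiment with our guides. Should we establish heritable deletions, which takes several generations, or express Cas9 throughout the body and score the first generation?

**Solution**

The faster route changes the tool but keeps the ambiguous observation, and when tests share their weakest step, their errors can coincide. The trapped fly is our dark gap, and somatic editing is another slice. Here the resemblance is one of logic, since the tools would be causing real sickness, perhaps by different routes. A gene with no role in mobility could thus appear to have one.

Choose the heritable deletions. In D. melanogaster, RNAi and somatic CRISPR can both trap adults whose null counterparts move normally, which is reason to suspect the same in its relative. Sequence two independent frameshifting deletions, combine them, and score at 27°C with vials inverted before eclosion. A shared defect supports a requirement. Should the nulls be mobile, repeat the RNAi in null and wild-type backgrounds. If the nulls are protected, compensation is plausible, and if they are still trapped, the hairpin's effect is an artifact.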